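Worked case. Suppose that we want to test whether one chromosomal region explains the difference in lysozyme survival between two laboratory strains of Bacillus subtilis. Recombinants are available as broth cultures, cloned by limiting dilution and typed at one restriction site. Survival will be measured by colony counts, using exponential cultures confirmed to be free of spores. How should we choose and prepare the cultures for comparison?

Spores would ordinarily confound a survival assay, but these cultures have none. The weak point is that purity has been inferred from dilution and one marker. Several founders can share a well, and a limited test can miss both the minority and any changes outside its target.

Because this bacterium forms chains, one diluted unit may be several cells. A tolerant minority would inflate survival in a culture labelled sensitive, making the region seem irrelevant.

That possibility needs checking here. It is established that influenza reassortants, similarly cloned and typed, can contain both parental versions of a segment in amounts that standard sequencing reveals, probably from shared founding. They often carry mutations besides.

Therefore sequence the cultures to be assayed and both parents, examining raw reads for mixed alleles and new differences. Streak each to single colonies twice, then genotype and test several subclones. Disagreement among them would suggest mixture. Agreement leaves inherited mutations possible, so assign the trait only when it follows the region in independently obtained recombinants too.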